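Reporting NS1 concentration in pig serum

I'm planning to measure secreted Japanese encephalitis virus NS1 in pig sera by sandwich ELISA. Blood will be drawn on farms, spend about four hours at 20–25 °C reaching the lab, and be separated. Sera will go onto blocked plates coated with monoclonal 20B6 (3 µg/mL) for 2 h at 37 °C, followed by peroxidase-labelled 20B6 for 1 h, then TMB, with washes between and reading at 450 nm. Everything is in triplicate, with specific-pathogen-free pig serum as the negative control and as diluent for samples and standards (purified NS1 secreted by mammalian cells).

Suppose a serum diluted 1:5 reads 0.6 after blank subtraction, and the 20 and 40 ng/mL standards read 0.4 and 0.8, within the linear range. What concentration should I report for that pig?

The NS1 begins in circulating blood and must first survive transport and clotting. It is a fairly stable, soluble glycoprotein, so four hours at room temperature should cause little degradation, and most should stay in the serum when the clot is removed. A substantial error would require rapid breakdown or trapping, and neither is likely under these conditions.

On the plate, the same monoclonal both captures and detects, which would fail for a monomer with one epitope. Secreted NS1, however, is an oligomer of dimers, commonly a hexamer, so captured particles retain sites for labelled 20B6. The mammalian-secreted standard should be assembled similarly, and its clear response shows that the sandwich forms. Incomplete capture and washing losses should affect samples and standards alike, particularly as both are in pig serum.

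One fraction could be left behind in the sample alone: NS1 bound by the pig's own antibodies. This would matter if enough antibody covered the 20B6 epitope, which becomes plausible after seroconversion. Circulating NS1 is mainly a feature of early infection, however, and nothing here indicates masking. It limits the result to immunodetectable NS1 without justifying a correction.

The reading of 0.6 lies halfway between 0.4 and 0.8, with the standards blank-subtracted in the same way, giving 30 ng/mL in the well. The negative serum used as diluent adds no NS1, so multiplying by five recovers the original concentration. The value to report is 150 ng/mL of NS1 in that pig's serum.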